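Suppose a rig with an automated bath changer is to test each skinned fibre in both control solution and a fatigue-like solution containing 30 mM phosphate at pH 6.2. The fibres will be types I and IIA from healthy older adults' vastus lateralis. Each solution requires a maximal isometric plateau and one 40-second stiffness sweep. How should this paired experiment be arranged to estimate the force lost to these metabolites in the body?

Each fibre supplies a ratio, R = tension in fatigue solution / tension in control solution. The effects of phosphate and acid depend on temperature, so a ratio obtained cold need not equal R at 37°C. Both readings should therefore be warm.

Damage also lowers tension, so the fibre must stay sound through both readings. Two sweeps take 2 × 40 = 80 seconds, plus time to reach the plateaus. With glutaraldehyde-fixed ends, a cool first contraction and tiny length changes, these fibres withstand roughly 180 seconds at 37°C, including in this fatigue solution. The pair fits within that allowance.

The procedure follows. Clip at fixed points 1–2 mm apart and set sarcomeres to 2.65 µm. Pre-activate, activate and relax at 15°C, then reset the length. Warm over 1–2 minutes, re-zero, pre-activate and take both readings, oscillating by 0.05% of fibre length.

Since a drop between solutions is the signal, judge deterioration within each solution, excluding tension losses over 10% and poor curve fits. Program both measuring baths for 37°C and plan on keeping about 95% of the fibres.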